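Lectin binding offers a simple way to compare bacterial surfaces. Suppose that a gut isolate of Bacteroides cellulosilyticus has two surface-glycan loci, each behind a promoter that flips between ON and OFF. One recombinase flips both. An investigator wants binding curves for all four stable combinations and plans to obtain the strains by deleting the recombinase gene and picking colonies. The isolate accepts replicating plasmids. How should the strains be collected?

Build several deletion lineages independently, and type a few mutants from each by orientation-specific PCR. Deletion freezes the promoters, and in Bacteroides fragilis YCH46, deleting the recombinase BF2766 can return just one combination. If this isolate behaves likewise, one construction could leave three strains missing.

For any gaps, restore the gene on a nonintegrating plasmid, confirm flipping, grow without antibiotic, and type clones that have lost the plasmid. This yields all four combinations in YCH46, although it is not known to beat other routes. Begin with the lineages, and keep every combination they supply.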